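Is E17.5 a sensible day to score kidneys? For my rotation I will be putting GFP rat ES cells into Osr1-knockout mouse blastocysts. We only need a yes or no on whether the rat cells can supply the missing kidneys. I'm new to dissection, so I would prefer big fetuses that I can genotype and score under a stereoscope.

These nulls form kidneys only above about 30–40% rat cells in the tail, and high-contribution chimeras don't make it past E14.5. At E17.5 you could therefore score a false "no" from the weak chimeras that remain.

Dissect at E13.5, recording viability and genotype. Measure each tail's GFP-positive percentage by flow cytometry, then plot kidney count against it for nulls and non-nulls separately. You need nulls above that range before a negative means anything. For more developed tissue, grow the kidneys on filters for five to seven days. Practise on ordinary embryos, then collect yours at E13.5.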